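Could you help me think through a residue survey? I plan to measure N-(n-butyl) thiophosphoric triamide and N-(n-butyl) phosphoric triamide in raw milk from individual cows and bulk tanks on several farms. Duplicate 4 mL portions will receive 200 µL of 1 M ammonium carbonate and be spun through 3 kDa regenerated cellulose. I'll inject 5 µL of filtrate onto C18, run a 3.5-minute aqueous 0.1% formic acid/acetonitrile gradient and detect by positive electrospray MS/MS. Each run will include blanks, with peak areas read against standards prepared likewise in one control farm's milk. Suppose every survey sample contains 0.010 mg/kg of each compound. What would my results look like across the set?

Your filter removes fat and protein, but lactose, citrate, salts and small metabolites pass through, along with the added ammonium carbonate. Each injection therefore carries roughly 0.2 mg of lactose beside about 50 pg of each analyte. A 3.5-minute gradient leaves limited room to separate that background, especially from the more polar phosphoric triamide, and whatever co-elutes can alter ionisation.

Your standards correct for this only as it occurs in one farm's milk. Composition varies with diet, lactation stage and udder health, and you have no internal standard to follow it. If the control milk suppresses signal by 40% and a cow's milk by 60%, you would report 0.0067 mg/kg. With 20% suppression, you would report 0.013. Such differences are plausible in so crude a filtrate.

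The other steps worry me less. Regenerated cellulose should bind little of these polar compounds, and your standards share any loss. Both compounds are acid-sensitive, but the carbonate protects them beforehand, and their contact with formic acid is brief and equal across injections.

I would expect closely agreeing duplicates and clean blanks, yet apparent differences between samples, roughly tens of percent around 0.010 mg/kg, although the actual spread needs measuring. Individual cows should vary more than bulk tanks, and the whole set could shift if your control milk is atypical. Add an isotope-labelled internal standard for each compound before filtration and calibrate on area ratios, then check this in spiked milk from several cows and farms. If labelled compounds are unavailable, use standard addition.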